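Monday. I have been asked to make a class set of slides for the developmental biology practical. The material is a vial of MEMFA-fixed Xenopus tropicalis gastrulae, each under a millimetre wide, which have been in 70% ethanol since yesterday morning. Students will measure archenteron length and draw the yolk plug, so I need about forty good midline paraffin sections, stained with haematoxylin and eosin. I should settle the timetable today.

I will clear them in xylene overnight, for 12–16 hours, after an hour in absolute ethanol and another in absolute isopropanol. Tomorrow they get one hour in paraffin at 65°C.

Their size tempts me to stop at thirty minutes to avoid brittleness. But they are full of yolk, and long clearing reportedly helps such embryos cut, perhaps by removing lingering alcohol. With only qualitative evidence behind this, I will try a handful first. If their centres drop out, I will question dehydration, clearing and wax penetration before blaming excess xylene.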